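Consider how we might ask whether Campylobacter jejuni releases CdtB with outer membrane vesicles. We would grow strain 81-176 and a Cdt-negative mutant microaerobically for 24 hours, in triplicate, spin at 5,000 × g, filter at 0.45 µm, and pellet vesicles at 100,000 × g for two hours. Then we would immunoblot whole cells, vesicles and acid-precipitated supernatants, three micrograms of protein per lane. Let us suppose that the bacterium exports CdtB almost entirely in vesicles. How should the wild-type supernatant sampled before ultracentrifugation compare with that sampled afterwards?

We might first wonder about lysis, since broken cells can release proteins that then look secreted. To obscure this comparison, however, lysis would have to supply soluble CdtB in amounts rivaling the vesicle pool, which is unlikely with a 24-hour culture, a gentle spin and filtration. Both samples also come from the same filtrate, so any soluble background is shared.

Vesicles mostly pass through the 0.45 µm filter but sediment at 100,000 × g, taking their cargo with them. We therefore expect a clear CdtB band before ultracentrifugation and a faint or absent band afterwards. The missing protein should appear as a strong band in the vesicle lane, with no corresponding band in the mutant.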